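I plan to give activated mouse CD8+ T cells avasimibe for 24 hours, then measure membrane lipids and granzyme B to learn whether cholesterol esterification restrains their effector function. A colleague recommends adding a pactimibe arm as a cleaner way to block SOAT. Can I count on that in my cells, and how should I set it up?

In activated human CD4+ T cells you could: pactimibe causes no detectable suppression of glucosylceramide synthase (GCS), whereas avasimibe suppresses it, lowering plasma membrane hexosylceramide and raising ceramide. In mouse cells, first measure both lipids and GCS activity under each drug, at non-toxic doses that deplete esters equally. If hexosylceramide or activity drops, add eliglustat, since PDMP is too unselective. If only ceramide rises, test SOAT genetically. Favour GCS if only eliglustat copies avasimibe's granzyme effect, and SOAT if only pactimibe does, with sphingolipids unchanged.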